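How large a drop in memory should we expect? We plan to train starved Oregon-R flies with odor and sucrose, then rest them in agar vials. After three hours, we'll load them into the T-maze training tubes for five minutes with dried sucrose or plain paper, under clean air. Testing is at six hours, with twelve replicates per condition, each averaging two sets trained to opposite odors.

**Best answer:** Innate odor bias is what people usually ask about, and your reciprocal training takes care of it.

Notice instead that you've built the treatment by taking the training procedure and subtracting the cue. That carries the apparatus along as though it were neutral. But the circumstances of an encounter can determine whether it changes a memory, so an animal can receive the full reward and show no effect.

For your flies, the maze tube is such a circumstance. Expect no detectable drop. With twelve tidy replicates, you might then argue that sugar alone cannot weaken the association, although the same exposure in a housing vial reduces learned approach and sometimes abolishes it. Why the containers differ is unknown. It's tempting to blame returning to the training site, but flies trained in vials still lose performance when re-exposed there.

Move the five-minute exposure into vials resembling those in which you starve the flies. Use 25 ml vials containing 3 ml of 1% agar, lined with dried-sucrose paper, or plain paper for controls. Don't scent them to make them distinctive, since a novel odor with the sugar keeps the original memory intact. Handle the groups in parallel, alternate their order between runs, and put them back on sugar-free agar afterward. With the maze used only for training and testing, you can expect the sucrose group to score below the controls.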